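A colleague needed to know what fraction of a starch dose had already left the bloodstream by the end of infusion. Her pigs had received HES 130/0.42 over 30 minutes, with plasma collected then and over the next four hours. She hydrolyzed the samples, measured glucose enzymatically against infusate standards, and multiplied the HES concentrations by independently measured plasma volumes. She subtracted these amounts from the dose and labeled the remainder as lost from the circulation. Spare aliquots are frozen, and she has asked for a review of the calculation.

Calibrating an enzymatic assay against the infusate is customary, but here it counts some starch that is still circulating as lost. The assay responds only to unsubstituted glucose, whose share of the polymer falls in the body. Choosing the earliest sample offers little protection, because cleavage and elimination operate throughout infusion and produce most of the shift before it ends.

A total-glucose assay should read around 15–30% higher, both then and four hours later. Subtraction can magnify the error. If 80% of a dose were really present, reading a fifth low would give 64%, and a loss of 20% would appear to be 36%.

She should redo the balance as follows.

1. Prepare spare plasma and infusate standards alike, using hot alkali, ethanol precipitation, acid hydrolysis and neutralization. Run enzymatic and o-toluidine assays on every hydrolysate.
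2. Verify that about 58% of the infusate's glucose is unsubstituted.
3. Establish assay agreement in ice-cold blank plasma, spiked with infusate and worked up without delay. Forcing agreement in the end-of-infusion sample would preserve the very error she needs to remove.
4. Use the o-toluidine concentration, C, at all times, and calculate the fraction lost as 1 − (C × plasma volume)/dose. This replacement matters most.
5. Obtain the degree of substitution as DS = 1 − U/T, using unsubstituted and total glucose before conversion to HES. The new concentration exceeds the old by the factor (1 − DS₀)/(1 − DS), where DS₀ belongs to the infusate. That relation restates the assay gap and cannot independently verify it.
6. Within each dose, examine the step from infusate to first sample apart from any later trend. Locating its onset would require samples during infusion.

She should remeasure instead of multiplying her old figures by a fixed amount. The expected gap is supported only for one product in pigs over four hours.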